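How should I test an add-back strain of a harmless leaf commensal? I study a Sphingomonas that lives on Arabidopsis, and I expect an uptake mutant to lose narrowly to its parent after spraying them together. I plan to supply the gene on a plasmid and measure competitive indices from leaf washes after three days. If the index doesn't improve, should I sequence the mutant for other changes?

Add a late harvest before paying for sequencing. In Pseudomonas syringae competitions in bean leaves, plasmid rescue of subtle effector mutants appears after the defect does, taking about two weeks to recover much or all of the deficit. An early sample there makes a working construct look useless. Whether sprayed Sphingomonas behaves likewise is unsettled, so leave room for a delay without relying on one.

Clone the gene with its native promoter and ribosome-binding site. Compete that strain and an empty-vector mutant separately against the parent, with three replicates per harvest and a repeat run. Keep day 3 for showing the defect, and sample again well after total counts level off, budgeting another 7 to 10 days. Each index is the recovered mutant-to-parent ratio divided by the sprayed ratio.

Two late indices near 1 are uninformative, because the defect itself has faded. Two low ones call for measuring the construct's cost and trying a single-copy version.

For now, sow the extra plants, and accept rescue if the add-back significantly outperforms the empty-vector mutant on the plateau.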